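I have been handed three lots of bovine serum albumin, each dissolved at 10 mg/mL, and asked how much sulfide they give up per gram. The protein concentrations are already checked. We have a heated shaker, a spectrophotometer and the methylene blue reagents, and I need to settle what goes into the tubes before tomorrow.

Hot alkali releases sulfide from protein without any reductant. I will therefore skip ascorbate, which sharply lowers albumin's yield in NaOH at 80 °C. Each 50 µL sample gets 100 µL of 0.4 M trisodium phosphate, which is more reproducible than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. The zinc must precede heating, or I lose most of the signal. I will shake the capped tubes for 45 minutes at 95 °C, wash the pellets, develop the blue and read at 663 nm against identically processed standards.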